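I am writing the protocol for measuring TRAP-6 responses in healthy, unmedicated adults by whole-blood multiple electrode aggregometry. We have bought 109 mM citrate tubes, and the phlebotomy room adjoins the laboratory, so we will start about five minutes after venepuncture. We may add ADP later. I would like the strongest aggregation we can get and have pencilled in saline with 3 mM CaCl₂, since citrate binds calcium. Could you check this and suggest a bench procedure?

The five-minute gap between venepuncture and testing is what decides your diluent. Calcium does improve the response once citrated blood has rested, but this early you should expect it to give nearly a third less than it would at half an hour. The TRAP response in plain saline is already at full strength, so plain saline appears to give more aggregation on your schedule.

I would proceed as follows.

1. Fix the interval at five minutes, and record the true delay for every tube.
2. Prepare 154 mM NaCl (9.0 g/L) with no calcium, and warm it to 37 °C.
3. Mix 300 µL with 300 µL of blood, and incubate for three minutes at 37 °C.
4. Add 20 µL of 1 mM TRAP-6 for a final concentration of 32 µM.
5. Measure the area under the curve over six minutes.

Before finalising the protocol, verify the ranking. It rests on sparse evidence from healthy people, and the reason for it is unknown. Split blood from several donors and run both diluents together at five minutes and at 30 minutes. At each time, subtract each donor's calcium result from their saline result. The 95% confidence interval is the mean difference ± t × SD/√n, where SD is the standard deviation of the differences, n is the number of donors and t has n − 1 degrees of freedom. If your real delay drifts to 15 minutes, check there too, because nobody has established where the ranking crosses over.

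If you can wait, testing at 30–120 minutes with your proposed calcium diluent is the better routine. Adding ADP will require the 30-minute wait anyway, since its early response is low in either diluent. Whichever schedule you adopt, validate cutoffs for that exact combination of tube, diluent, agonist and interval.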